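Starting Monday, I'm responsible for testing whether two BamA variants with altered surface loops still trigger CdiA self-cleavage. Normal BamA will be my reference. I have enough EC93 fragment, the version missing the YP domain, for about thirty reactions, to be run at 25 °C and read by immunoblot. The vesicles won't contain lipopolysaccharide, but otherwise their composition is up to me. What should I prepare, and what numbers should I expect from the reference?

Most people would reach for E. coli polar extract, since it supports Bam-catalysed barrel folding. That says nothing reliable about cleavage, which can be undetectable in extract even with normal BamA. I could spend my fragment on three blank sets of lanes. In DMPC (14:0 phosphatidylcholine) the reaction is efficient, though the reason for the difference is unresolved.

For each BamA, I'll mix 200 µl of 10 µM refolded protein, in pH 8.0 Tris-buffered saline with 0.03% dodecyl maltoside, with 40 µl of sonicated 20 mg/ml DMPC. A fourth tube gets no protein. I'll dilute with 8 ml of saline buffer, ice for 30 minutes, ultracentrifuge for two hours, resuspend in 200 µl and sonicate to translucence. Reactions get 1 µM fragment from urea and about 2.5 µM BamA, for four hours at a steady 25 °C.

My reference should exceed 70% cleavage, with empty liposomes near 10%. I'll call a variant defective only if it falls well below a working reference in DMPC, after checking its recovery, folding and orientation.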